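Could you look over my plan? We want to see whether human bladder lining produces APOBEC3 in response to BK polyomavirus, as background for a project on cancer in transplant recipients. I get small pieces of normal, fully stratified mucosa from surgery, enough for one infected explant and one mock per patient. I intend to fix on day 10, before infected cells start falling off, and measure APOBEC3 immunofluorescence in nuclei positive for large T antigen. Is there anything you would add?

Your aim of fixing before cells fall off is what stands out, because the places where they leave are where APOBEC3 appears. In differentiated ureter urothelium, viral proteins can be extensive at two weeks with almost no APOBEC3. Day 10 could therefore make responsive bladder tissue look unresponsive. I would proceed as follows.

1. Fix each infected explant and its mock at about day 21. This is the change that matters most. You want shedding to be under way while the surrounding lining still holds together, and you can expect plenty of infected cells to remain.

2. Establish the stage before interpreting APOBEC3. Look for inclusions in nuclei, nuclear dissolution and VP1-positive cells being pushed out apically.

3. Cut at several depths to catch scattered foci, and label APOBEC3 together with large T antigen or VP1. Include a known positive staining control.

4. Widen your measurement. Score antigen-positive cells, the antigen-negative cells beside them and cells far away as separate classes, each against the mock. Most responding cells lack viral proteins, so your present selection would miss them.

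5. Run an APOBEC3A-specific antibody as well as one recognising APOBEC3A/B/G. Signal confined to the broader antibody points towards APOBEC3B without proving it.

6. Let the first specimens guide the rest. If you see viral proteins but neither extrusion nor APOBEC3, wait longer for the next patient, as long as the mocks stay in good condition. If the lining is mostly gone, bring the date forward. Believe a negative only with late lesions and a successful control.

The three-week figure comes from limited observations in ureter, so treat it as a starting point for bladder and check it by morphology. Patient, strain and dose may all alter the pace. Also remember that staining cannot show that mutations have occurred, or that an antigen-negative neighbour is free of virus.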